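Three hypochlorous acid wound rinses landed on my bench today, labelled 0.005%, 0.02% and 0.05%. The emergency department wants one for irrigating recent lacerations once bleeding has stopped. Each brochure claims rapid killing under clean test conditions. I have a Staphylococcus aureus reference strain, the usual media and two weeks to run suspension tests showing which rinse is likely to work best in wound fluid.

Repeating the clean test could flatter these rinses by several logs, because it lacks most of the peptides that probably exhaust chlorine in exudate. Adding erythrocytes and more albumin risks overcorrecting. I need the right ingredients more than the right protein total.

I will prepare my inoculum in saline broth with 15 g/L casein peptone and 5 g/L soy peptone. One millilitre gets 1 mL of 3 g/L albumin and, two minutes later, 8 mL of rinse. I will neutralize at 1, 5 and 15 minutes. This approximation is only lightly validated, so parallel tubes will get acute exudate instead of albumin, with cells in standard diluent.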